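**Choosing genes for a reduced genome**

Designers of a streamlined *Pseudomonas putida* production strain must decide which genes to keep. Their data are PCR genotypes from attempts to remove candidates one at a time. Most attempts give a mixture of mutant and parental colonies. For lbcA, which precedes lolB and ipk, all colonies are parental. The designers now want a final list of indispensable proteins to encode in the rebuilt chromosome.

LbcA does not yet belong on that list. A stretch of DNA can be necessary even when its protein is not, because it may contain a promoter or stabilize the message for essential genes downstream. Deleting it in frame protects neither function.

Further screening cannot separate these possibilities. Zero mutants among n independent segregants gives a 95% upper frequency limit near 3/n, against an ideal of one half, but says nothing about the cause.

Retest by exchanging the coding region for aacC1, transcribed toward lolB from its own promoter with no intervening terminator. Leave lolB's ribosome-binding site and start codon intact. Counterselect with gentamicin present, establish that neither vector nor intact lbcA remains, and keep the marker. A verified mutant shows that the protein is dispensable under those conditions, although the rebuilt chromosome must still express lolB and ipk.

Support for this design is limited to the equivalent *P. aeruginosa* locus, and downstream rescue is only a proposed explanation. Check it by measuring downstream transcripts and trying the reversed cassette. Recovery in just one orientation implicates the neighbors.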